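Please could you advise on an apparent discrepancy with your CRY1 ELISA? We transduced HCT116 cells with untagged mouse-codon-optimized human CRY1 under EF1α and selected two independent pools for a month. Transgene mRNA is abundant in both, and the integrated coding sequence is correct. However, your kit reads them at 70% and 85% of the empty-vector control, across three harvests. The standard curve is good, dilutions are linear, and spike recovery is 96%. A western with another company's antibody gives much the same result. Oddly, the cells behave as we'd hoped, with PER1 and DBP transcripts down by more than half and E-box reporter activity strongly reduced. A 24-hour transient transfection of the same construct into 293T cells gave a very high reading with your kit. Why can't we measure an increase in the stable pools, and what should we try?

Your readings are probably correct, given the recovery, linearity and matching western. The likeliest explanation is feedback. CRY1 represses CLOCK:BMAL1, which drives the endogenous CRY1 gene, so transgenic protein replaces native protein, and the kit measures both together. Continuous expression can sustain repression even with the total below control. A brief 293T transfection delivers enough copies to overwhelm this regulation.

Turnover may contribute too. PER proteins protect CRY1 from FBXL3-mediated degradation, so lowering PER could destabilize it, and might also make the remaining CRY1 a more effective repressor. A month of selection may also have favored modest expressers. Less likely, your lysis may leave chromatin-bound CRY1 behind, affecting both assays.

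I'd first run qPCR specific for endogenous CRY1, using primers in its untranslated regions, which your construct should lack. A marked fall against empty vector supports feedback, as would lower PER1 and PER2 proteins and higher BMAL1. Next, compare both lines after four to six hours with 10 µM MG132, where a larger rise in the pools points to turnover. Blotting cells lysed directly in hot SDS buffer will check extraction. Harvest at matched times after medium changes, which can synchronize the clock.

If you need functional CRY1 repression, these pools already look usable. Judge them and any future clones by target repression, with no threshold for total protein, and describe them as having increased CRY1 activity. If you need a measurable excess, try doxycycline-inducible expression and sample at 6 to 24 hours. To measure the transgenic protein alone, add a small tag or express it in CRY1 knockout cells.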